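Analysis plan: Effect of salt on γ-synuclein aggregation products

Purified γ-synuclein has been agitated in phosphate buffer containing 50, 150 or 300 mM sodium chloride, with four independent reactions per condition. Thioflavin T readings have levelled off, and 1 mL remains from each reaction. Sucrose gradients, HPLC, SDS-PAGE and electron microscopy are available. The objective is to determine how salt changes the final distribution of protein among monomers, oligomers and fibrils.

Rationale. Fibrils will be measured by pelleting, and only the resulting supernatant will be used to divide monomer from oligomer. Dense oligomers can accompany fibrils into 50% sucrose while resisting a brief spin in buffer. A gradient of the whole reaction could thus make a rise in oligomers look like a rise in fibrils, and microscopy could not apportion the mass. Pelleting alone would leave oligomers pooled with monomer.

First separation. Reactions will be resuspended without sonication, and an unspun aliquot will be retained. A known volume will be centrifuged in its own reaction buffer, free of sucrose, at 100,000g for 30 minutes. The ratio of supernatant to unspun concentration by HPLC defines s.

Second separation. Each supernatant will be applied immediately to a 10–50% sucrose step gradient and centrifuged at 113,000g for 4 hours. Parallel gradients will carry unspun reaction, fresh monomer and preformed fibrils. Every fraction, including the bottom, will be quantified by SDS-PAGE with volume correction. The monomer control will set the monomer zone, normally 10% sucrose or less. The proportion of protein recovered from the supernatant gradient within that zone defines m. All deeper protein will be scored as oligomer, whether light (20–30% sucrose) or dense (40–50%).

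Outcomes. Three values will be calculated per reaction and compared across conditions.

- Fibril % = 100 × (1 − s).
- Monomer % = 100 × s × m.
- Oligomer % = 100 × s × (1 − m).

Quality control. Because these necessarily sum to 100, gradient recovery will be assessed independently. Bottom fractions obtained with and without pelleting will be examined by negative staining. Residual short fibrils will prompt a longer first spin, verified against the fibril control. Pellets lacking clear fibrillar morphology will be reported as pelletable material.

Limitations. The classes are operational, and small or unstable oligomers may register as monomer. Hidden dense oligomers are known chiefly from a single variant, so no fixed correction will be applied.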